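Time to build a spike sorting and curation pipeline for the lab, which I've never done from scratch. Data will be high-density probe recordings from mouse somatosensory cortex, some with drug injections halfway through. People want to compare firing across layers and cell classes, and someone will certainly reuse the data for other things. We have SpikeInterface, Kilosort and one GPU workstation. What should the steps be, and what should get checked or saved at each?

I'd build one scripted SpikeInterface pipeline around Kilosort 4, with the rule that units get labeled but never deleted. Develop it on one ordinary session and one drug session, then pin the software versions.

Start by backing up the raw data as read-only, together with the probe map, sync signals, stimulus times and injection details. Check that event counts and durations agree across streams. Then high-pass at 300 Hz, correct sampling phase shifts if using Neuropixels, remove bad channels and apply a median reference. Save noise levels and the bad channel list, and keep the LFP separately.

Next, plot drift and correct it once, in either SpikeInterface or Kilosort. Inspect the injection period closely, because widespread silencing can fool motion estimation. Sort each session whole, starting with default settings on a local SSD, so that units keep their identities across the injection.

Build a SortingAnalyzer and save waveforms, amplitudes, locations, correlograms and quality metrics. Reasonable starting thresholds are an ISI violation ratio below 0.5, amplitude cutoff below 0.1 and presence ratio above 0.9. Apply these to the baseline period in drug sessions, or you'll discard exactly the neurons the drug silenced. Review merges and borderline units in Phy, logging every decision. Bombcell is a good alternative when manual review becomes the bottleneck.

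Assign layers from the stimulus-evoked current source density, checked against a DiI track. Separate narrow and broad spikes by trough-to-peak time, usually near 0.4 ms, but use your own histogram and call the classes putative. Flag very brief, triphasic or positive waveforms as possible axons, since they can masquerade as interneurons. Save all-channel averages several milliseconds long, because a slow, widespread second peak suggests a thalamic axon, even if cortical muscimol cuts its rate sharply. These signs may not hold in your area, so check them with thalamic silencing before relying on the label. Check rejection rates by layer and class too, because filters penalize small and sparsely firing cells.

Finally, export everything to NWB with labels, parameters and code version, and generate a one-page report per session. Have a colleague reproduce one figure from that file alone, which quickly exposes whatever you forgot to save.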